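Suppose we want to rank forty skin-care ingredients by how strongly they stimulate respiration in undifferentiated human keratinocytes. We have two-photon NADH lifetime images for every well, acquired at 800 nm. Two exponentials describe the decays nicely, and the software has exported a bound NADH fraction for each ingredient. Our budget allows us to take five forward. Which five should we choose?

Sorting that column could reward ingredients that simply increase keratin. Even undifferentiated keratinocytes are full of it. It emits in the NADH band, and its lifetime of about 1.5 ns passes for bound NADH without spoiling the fit. It also overlaps mitochondria, so masks cannot reliably exclude it.

Our most important move is to reacquire at 720–750 nm, collecting near 450–470 nm, because interference climbs steeply from about 780 nm. To choose the setting, we sweep 725–810 nm on NADH, keratin, their mixture, our cells and fibroblasts. A climb toward 1.5 ns in our cells that fibroblasts lack suggests keratin, and we stay below it.

Then we compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where the a's are fitted amplitudes and the τ's are lifetimes. Some keratin signal survives, so we immunoblot for it after each promising treatment and, if possible, retest with keratin 14 silencing and a non-targeting control. These checks rest mainly on solutions and monolayers, and they flag doubtful hits without correcting their scores. Only then do we pick five.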